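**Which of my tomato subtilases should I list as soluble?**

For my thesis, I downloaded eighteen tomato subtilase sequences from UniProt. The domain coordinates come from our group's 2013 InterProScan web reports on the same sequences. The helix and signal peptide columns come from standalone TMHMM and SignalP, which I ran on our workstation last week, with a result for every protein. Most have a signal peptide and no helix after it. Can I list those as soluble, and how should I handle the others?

**Best answer**

Most people would start by reading the helix column and calling anything without an anchor predicted soluble. That is the right approach for your table.

An empty column can mislead when it comes from the InterProScan website of around 2013, which could leave out transmembrane predictions for sequences identical to UniProt entries, reportedly because of licensing. Your helix calls came from standalone TMHMM, with output for each protein, so the calculation demonstrably happened. The old reports supply only your domains, which were not implicated. You can go straight to classification.

1. Confirm that each protein is complete. Look for fragment flags, align it with close homologs, and compare its ends with transcripts where available. A gene model that stops early can lack a real anchor.
2. Place the signal peptide, any helices and the peptidase domain on the same coordinates, so that you can judge each hit by position.
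3. Compare N-terminal helices with the SignalP output. TMHMM often picks up the hydrophobic core of a signal peptide, so a helix overlapping a confidently predicted cleavable signal should not count as an anchor. Without predicted cleavage, it may be a retained anchor and deserves a closer look.
4. Inspect the rest of the chain. A convincing C-terminal helix beyond the catalytic domain supports the label "predicted membrane-anchored".
5. Label complete proteins with no anchor "predicted soluble". Those with signal peptides are predicted to enter the secretory pathway, as is usual for plant subtilases. Leave incomplete or ambiguous proteins unresolved.
6. State in your methods which program supplied each column, along with its version and settings.

Provided their ends are intact, your proteins with a signal peptide and no later helix belong in the predicted soluble group. Keep the word "predicted", because you haven't measured their location.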